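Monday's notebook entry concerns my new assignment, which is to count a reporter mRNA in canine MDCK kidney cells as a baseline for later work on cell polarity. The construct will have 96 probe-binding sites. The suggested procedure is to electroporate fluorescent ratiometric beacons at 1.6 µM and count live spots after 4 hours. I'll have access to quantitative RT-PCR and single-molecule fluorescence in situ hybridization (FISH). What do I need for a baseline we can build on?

I need to know both that I can see the transcripts and that loading leaves their number alone. FISH on loaded cells answers only the first question, since it counts the same pool.

In human HT1080 cells carrying a 96-site reporter, 1.6–4.8 µM beacon raises mRNA and protein at 24 hours. A similar reporter in Chinese hamster ovary cells doesn't rise. I can't tell which way MDCK will go, and an increase by my readout would distort the baseline. The 0.4–0.8 µM that works in HT1080 is only a candidate here.

I'll titrate 0.05–4.8 µM, fix at 5 hours, and match beacon spots with coding-region FISH spots in three dimensions. I'll take the lowest dose where the matched fractions of both level off.

Then I'll electroporate triplicates with no probe, that dose and 4.8 µM, using identical settings, and run quantitative RT-PCR at 4 and 24 hours.

If my dose leaves expression unchanged, I'll use it. If it raises expression, I'll go lower and redo both checks. If nothing passes both, I'll get the baseline by FISH in beacon-free cells.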